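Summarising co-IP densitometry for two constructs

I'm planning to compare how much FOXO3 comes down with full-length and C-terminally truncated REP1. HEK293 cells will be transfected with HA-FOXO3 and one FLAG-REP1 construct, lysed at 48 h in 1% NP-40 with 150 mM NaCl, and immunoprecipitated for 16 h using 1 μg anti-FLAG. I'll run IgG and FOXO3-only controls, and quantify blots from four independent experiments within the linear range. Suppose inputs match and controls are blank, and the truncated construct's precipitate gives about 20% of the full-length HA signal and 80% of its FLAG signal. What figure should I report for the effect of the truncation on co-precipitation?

Report that the truncation reduces FOXO3 co-precipitation by about 75%, to roughly 25% of the full-length level, after normalising to the REP1 recovered.

The amount of FOXO3 that comes down depends on how much bait is on the beads, so divide the relative HA signal by the relative FLAG signal: 0.20/0.80 = 0.25. Quoting the raw 80% drop would count the slightly lower bait recovery as lost association. Matched inputs rule out a difference in available FOXO3, and the blank controls show that it is not simply sticking to the beads or antibody.

Overexpressed, tagged proteins can associate more readily than they would at natural levels. However, both constructs share the same tags, partner and conditions, and your figure describes the difference between them in this assay, so that does not alter it.

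Calculate the HA/FLAG ratio for each construct within each experiment, express truncated relative to full-length, and give the mean and standard deviation of the four values, with the individual points shown.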